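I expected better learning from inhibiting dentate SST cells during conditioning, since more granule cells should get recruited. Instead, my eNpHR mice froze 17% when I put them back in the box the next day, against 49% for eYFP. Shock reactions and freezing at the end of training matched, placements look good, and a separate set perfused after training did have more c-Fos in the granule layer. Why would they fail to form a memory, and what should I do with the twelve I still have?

They may have formed a memory that your test didn't retrieve. Assuming the laser was off at test, they learned with a disinhibited dentate and recalled with a normal one, so the box may no longer activate the same granule cells. Silencing the same SST cells again can bring such a memory back. Alternatively, recruiting too many cells produced an imprecise or unstable trace. Normal training freezing and extra c-Fos fit either explanation.

I'd use the twelve to test recall with inhibition restored. If they're naive, train them exactly as before first. Rescue isn't guaranteed and may depend on context, so check both the box and a distinct, unshocked context, on separate days in counterbalanced order. Run two minutes off, three on and two off with the original light settings, once per context to limit extinction. Compare the change from first off period to light with that in eYFP controls. In the box, natural recall can mask a rise, and silencing can itself disrupt recall.

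If light reversibly restores freezing only in the training box, the memory was there and probably needs both the circuit's state and the context. Freezing to light in the new context also suggests stored fear, though the inhibition may have become the cue. Either way, eNpHR mice shocked without light should show no rise, which excludes direct arrest. No rescue in either context favors poor encoding or consolidation, without proving it. In that case, try weaker inhibition in the next cohort and compare recall at one and 24 hours in separate groups.

Don't perfuse any more until you've run both light-on tests, and tether them for every session so the cable isn't another difference.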